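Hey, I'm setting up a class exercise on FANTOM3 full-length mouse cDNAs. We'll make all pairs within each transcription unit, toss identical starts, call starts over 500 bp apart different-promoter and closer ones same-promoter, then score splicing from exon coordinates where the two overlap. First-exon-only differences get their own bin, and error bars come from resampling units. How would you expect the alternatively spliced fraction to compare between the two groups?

Your same-promoter pairs will mostly be transcripts starting a few to a few tens of bases apart, often copies of the same dominant isoform. Different-promoter pairs are more likely to come from different tissues or regulatory programmes, and to have different 5′ structures that affect nearby splice choices. Both favour more splicing differences, and your separate first-exon bin removes the largely automatic contribution.

The 500 bp cutoff is arbitrary, but compare the scales. Starts within one promoter usually scatter over roughly 10 to 150 bp, while distinct promoters are often kilobases to tens of kilobases apart. To change the direction, pairs near the line would have to be both numerous and unusual in their splicing. Moving it to 300 or 1,000 bp should reassign a minority and alter the size of the gap without reversing it.

Shared sequence can also run short. Widely separated starts, including those of 5′-truncated clones, leave fewer junctions to compare. As a rough illustration, with a 5% chance of a difference per junction, eight shared junctions give 34% of pairs a difference and six give 26%. A per-junction rate about a third higher would offset that. Many alternative first exons join at exon two and lose almost no shared structure, so I would expect this to narrow the contrast more than overturn it.

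I would expect a higher alternatively spliced fraction among different-promoter pairs, with a smaller gap than if first-exon differences counted. Have the class compare pairs with similar numbers of shared junctions, and present the result as an association, since tissue differences could drive both choices.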